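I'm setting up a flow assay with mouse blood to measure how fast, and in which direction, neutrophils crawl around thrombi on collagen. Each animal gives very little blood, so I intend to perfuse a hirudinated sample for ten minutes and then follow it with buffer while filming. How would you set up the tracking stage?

Test the buffer step first. In hirudinated human blood over collagen, washout at 200 s⁻¹ or stopping flow slows neutrophils and erases their upstream bias. Mouse cells may differ.

For a few healthy samples, run two channels at the same shear, starting with 100 s⁻¹, and confirm upstream crawling. At ten minutes, switch one to buffer and the other to more blood, then compare speed and direction at matched times. If both decline, investigate elapsed time or the switch. If only washed cells decline, keep the blood. If neither declines, use buffer for that window.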